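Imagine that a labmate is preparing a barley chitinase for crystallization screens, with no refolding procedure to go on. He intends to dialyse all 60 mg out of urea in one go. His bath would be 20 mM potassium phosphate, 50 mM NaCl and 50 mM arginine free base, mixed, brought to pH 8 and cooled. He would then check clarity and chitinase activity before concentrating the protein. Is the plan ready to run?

He should run two aliquots first. Free-base arginine sends weak pH 8 phosphate to roughly 10–10.5, and reversing that rise can abolish its protection against aggregation. This is known for a bacterial chitinase, but a barley enzyme need not match it.

Have him add arginine to phosphate already at pH 8, retitrate half, and refold a sample in each half. He should compare cloudiness and total activity at a shared assay pH. If neither works, he needs a lower protein concentration or different additives. Otherwise, the batch goes into pH 8 buffer unless untitrated buffer restores more activity.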